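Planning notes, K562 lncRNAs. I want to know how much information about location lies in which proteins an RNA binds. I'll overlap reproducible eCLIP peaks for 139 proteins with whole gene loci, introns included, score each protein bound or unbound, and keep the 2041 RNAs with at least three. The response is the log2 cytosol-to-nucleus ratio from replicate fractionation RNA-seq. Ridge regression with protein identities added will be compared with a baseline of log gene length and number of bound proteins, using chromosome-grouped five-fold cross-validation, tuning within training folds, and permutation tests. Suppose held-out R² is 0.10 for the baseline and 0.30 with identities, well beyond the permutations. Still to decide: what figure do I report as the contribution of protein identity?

The baseline already explains 0.10, so I can credit identities only with the gain. Could the handling manufacture that gain?

UV crosslinking and immunoprecipitation favour abundant RNAs and efficiently captured proteins, so "unbound" partly means undetected. However, length and protein count should absorb much of that general detectability. Abundance would have to predict location strongly beyond both to erase the gain, which seems unlikely, though adding expression is an easy check.

Detergent fractionation can leak nuclear RNA or pellet cytoplasmic material. That mostly blurs the ratio, and because eCLIP uses separate preparations, shared handling errors are unlikely to explain much.

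Including introns matters more for interpretation. Splicing factors crosslink to nascent, nuclear transcripts, so their peaks may reflect location or processing without causing retention. That still counts as information about location, which is what I asked.

I would report an increase in held-out R² of 0.20, from 0.10 to 0.30, with an interval from resampling chromosomes. That is 20 percentage points of variance beyond gene length and number of bound proteins, or about 22% of what the baseline left unexplained. I would describe it as the predictive contribution of locus-level protein identity among these 2041 RNAs.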